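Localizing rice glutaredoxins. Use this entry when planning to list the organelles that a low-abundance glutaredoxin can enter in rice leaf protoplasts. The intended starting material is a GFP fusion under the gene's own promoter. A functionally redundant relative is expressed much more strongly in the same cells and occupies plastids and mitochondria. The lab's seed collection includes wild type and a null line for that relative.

A quick look at wild type could yield a list that is one organelle short. In Arabidopsis leaf protoplasts, native-promoter BOLA1-GFP shows only in plastids, but it also labels mitochondria when its abundant paralog BOLA4 is knocked out. Treat this as something to check for in rice.

1. Transfect wild-type and null protoplasts in parallel with the native-promoter fusion. This comparison matters most, because extra laser power alone can leave a compartment blank.
2. Transfect wild type with a strong-promoter fusion, which gives a second chance of revealing it.
3. Include the tagged relative to show that both organelles are detectable, and dye-only cells to set background.
4. Stain mitochondria, expose for the faint compartment, and count positive cells in single confocal sections. Match settings so the genotypes are comparable.
5. If signal appears in the null but not wild type, add back the untagged relative to test dependence, and measure your gene's transcript to check for induction.
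6. Examine purified wild-type organelles before calling a new location normal, since neither intervention establishes that.

Finish these transient tests before making stable lines, and list each organelle with the condition that revealed it.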